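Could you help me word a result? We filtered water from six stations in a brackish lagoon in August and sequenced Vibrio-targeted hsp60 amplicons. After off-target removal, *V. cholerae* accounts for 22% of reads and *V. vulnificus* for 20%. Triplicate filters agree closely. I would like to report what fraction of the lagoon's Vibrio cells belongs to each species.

Report both figures as read shares that probably overestimate cell shares, by roughly twofold. These species have hsp60 on both chromosomes, and primer affinity may also favor them. Your triplicates share any such bias.

That magnitude is thinly supported and depends on protocol, so calibrate before quoting cell fractions. Extract and sequence an even mixture of counted cells of your main species. Calculate each efficiency as read share divided by cell share. Divide lagoon read shares by those efficiencies and rescale to 100%, after confirming that this recovers known uneven mixtures.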